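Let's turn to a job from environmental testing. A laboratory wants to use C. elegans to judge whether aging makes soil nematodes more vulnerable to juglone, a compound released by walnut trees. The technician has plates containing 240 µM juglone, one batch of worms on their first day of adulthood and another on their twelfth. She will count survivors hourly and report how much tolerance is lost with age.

Each death she records reflects both how much juglone got in and how well the worm defended itself. The resulting resistance can climb until about day 3 before falling, leaving day 1 below even day 12. Her two batches could therefore suggest that aging protects. Greater uptake in young adults is an untested explanation, and defenses may really strengthen early on. She should expose days 1, 3, 5, 8 and 12 together, measure loss from the observed peak, and cross-check with paraquat and heat. Laboratories disagree about the early rise, so she needs her own pilot.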